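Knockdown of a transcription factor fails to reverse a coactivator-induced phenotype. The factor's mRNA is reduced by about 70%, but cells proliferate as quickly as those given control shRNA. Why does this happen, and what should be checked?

Most often, enough factor remains to do the job, since 30% of the mRNA can supply plenty of protein. Check by western blot and measure two or three direct target genes. If the protein persists, allow longer or use a stronger hairpin, CRISPRi or a knockout.

If the protein is gone but targets stay high, suspect paralogs, as with TEAD1 through TEAD4, and deplete them together or use a dominant negative.

If targets fall but growth continues, the coactivator may use another partner. Test this by depleting candidates alongside the wild-type coactivator. An inactive binding mutant shows only that the mutated surface matters, since partners can share it. YAP S94A, for example, loses TEAD but may also weaken association with SRF.

Also confirm knockdown at the end of the assay, because escapers can take over, and try subconfluent cells in low serum, where growth depends more on the coactivator.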